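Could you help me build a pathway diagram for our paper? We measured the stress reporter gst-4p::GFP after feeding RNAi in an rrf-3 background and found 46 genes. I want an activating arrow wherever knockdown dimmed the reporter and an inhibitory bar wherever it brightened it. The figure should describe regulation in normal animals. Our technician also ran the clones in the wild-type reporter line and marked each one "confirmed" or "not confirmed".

Get the numbers behind "not confirmed" before drawing anything. That label can cover both a faded effect and a large opposite one. Many rrf-3 hits will be weaker in wild type, but a few may change sign, and their arrows could end up backwards.

1. Express each result as log2(RNAi GFP / empty-vector GFP) within its own strain, with a two-sided confidence interval.
2. Plot wild type against rrf-3 and examine the upper-left and lower-right quadrants, however good the correlation looks.
3. Where the two intervals sit on opposite sides of zero, repeat both strains together at one stage and check the animals' health.
4. If the disagreement holds, dilute that clone with empty-vector bacteria in rrf-3. A switch to the wild-type direction suggests that partial and severe loss act differently. Without a switch, compare intestinal and neuronal knockdown, since rrf-3 makes neurons more accessible to RNAi.

Draw these genes with dashed, unsigned connections until a mutant or tissue-specific rescue supports a sign. Evidence for such flips is limited, and both explanations remain hypotheses until you test them.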